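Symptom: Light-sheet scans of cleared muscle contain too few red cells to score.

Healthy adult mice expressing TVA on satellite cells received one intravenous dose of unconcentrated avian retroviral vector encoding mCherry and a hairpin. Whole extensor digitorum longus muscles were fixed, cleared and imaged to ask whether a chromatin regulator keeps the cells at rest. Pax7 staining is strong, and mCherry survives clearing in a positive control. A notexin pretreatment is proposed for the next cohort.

Remedy: Concentrate the RCAS and inject it by tail vein three days running, starting three days after tamoxifen. This can give scorable labeling despite the vector's bias toward dividing cells. Omit notexin, because injury activates the cells regardless of knockdown.

Scan at three weeks. Among red single cells, controls should be over 95% Pax7+ and under 5% MyoD+. More MyoD and more red fibers per red single cell indicate lost quiescence.

This delivery has not worked equally well everywhere, so measure the labeled fraction of Pax7+ cells in pilot volumes first.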